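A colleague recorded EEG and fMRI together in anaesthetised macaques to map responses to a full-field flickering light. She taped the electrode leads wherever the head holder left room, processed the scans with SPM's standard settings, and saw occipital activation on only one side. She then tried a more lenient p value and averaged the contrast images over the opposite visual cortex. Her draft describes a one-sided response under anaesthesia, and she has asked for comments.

Hold that conclusion until you have shown that both visual cortices entered the analysis. Display the group mask and each animal's mask over the anatomy, calculate the fraction of each region included, and compare any gaps with the mean functional images and the path of the leads.

EEG hardware can dim nearby tissue. SPM drops any voxel that fails to exceed 80% of the global mean in even one volume, and a voxel lost in one monkey is lost for the group. Both of your follow-up analyses reused the same masked estimates, so neither could bring it back.

Where dim cortex still carries signal, average each animal's normalised, smoothed volumes to get M, and average those means to get G. Multiply that animal's volumes by G / M, leaving out near-zero denominators, and rerun both model levels. Should gaps remain, reduce the masking threshold and supply a macaque brain mask.

This repair has had little validation, so confirm coverage and see whether responses track regional 1 − M / G. It also scales up noise, so compare temporal signal-to-noise between sides before testing their difference directly.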